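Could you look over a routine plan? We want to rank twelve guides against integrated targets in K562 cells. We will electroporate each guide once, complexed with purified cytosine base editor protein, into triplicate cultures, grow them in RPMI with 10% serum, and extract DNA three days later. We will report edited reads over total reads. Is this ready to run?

You are measuring a fraction in dividing cells, so I first asked whether some could outgrow the others. For that to reshape a culture, cells spared a burden need a lasting advantage and generations in which to use it. With a constitutively expressed cytosine editor, measured editing can sink and replicates disagree from about three weeks, possibly because cells with little activity take over. Those screens call for pooling a confirmed stable period, around days 10–17.

Your editor arrives as one dose of protein, which the cells degrade and cannot replace, and you harvest within a few divisions. Weeks of competition under continuing expression never occur. Go ahead with the single harvest and rank the guides as planned.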